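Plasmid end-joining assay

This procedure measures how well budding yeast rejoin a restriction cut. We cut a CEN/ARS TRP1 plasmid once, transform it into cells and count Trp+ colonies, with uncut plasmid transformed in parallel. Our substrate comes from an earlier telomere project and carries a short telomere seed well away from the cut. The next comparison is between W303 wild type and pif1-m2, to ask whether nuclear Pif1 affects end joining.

Check the substrate before relying on the cut-to-uncut ratio. A seeded circle can fail to transform pif1-m2 even when intact. This is known for one fragmentation vector in S288C, with the mechanism untested, so it needs checking here.

1. Transform both strains with 100 ng of uncut substrate and, separately, 100 ng of a seed-free CEN/ARS TRP1 plasmid. Plate the mutant's entire substrate transformation undiluted, because colonies may be scarce.
2. Compare plating-corrected yields. If the substrate's yield relative to the seed-free plasmid is similar in both strains, keep it. If both plasmids fail, check competence and selection.
3. If only the substrate drops, only in the mutant, use a seed-free plasmid for both cut and uncut samples. Rejoining recreates the circle, so the incompatibility could affect both counts.
4. Calculate (cut colonies / fraction plated) / (uncut colonies / fraction plated), using equal DNA amounts and portions of one cell preparation.
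5. Remeasure wild type alongside the mutant in at least three independent experiments. Ratios from different plasmids cannot be pooled.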